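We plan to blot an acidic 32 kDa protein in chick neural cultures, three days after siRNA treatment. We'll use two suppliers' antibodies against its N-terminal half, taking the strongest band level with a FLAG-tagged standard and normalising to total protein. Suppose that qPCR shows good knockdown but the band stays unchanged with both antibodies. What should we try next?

Look first at how much those two readouts have in common. Checks built on one foundation will agree even when it is faulty. Bacterial taxonomists can switch tree algorithms repeatedly and keep getting the wrong genus, because the underlying sequence alignment never changes.

For you, that foundation is the N-terminal half. Both antibodies might be showing another protein, and you could discard a working siRNA. A long-lived target is also possible, so treat this as a suspicion.

In mouse samples, overlapping antibodies can probably share a strong off-target band, and tags can delay migration more than their mass explains. Supplier agreement and a matching standard can thus point above the real, fainter band. Reimage the whole lane with a longer exposure, and compare every candidate in equal loads of control and knockdown lysate, including a later harvest. Add a C-terminal antibody and an untagged standard. The target should run with that standard and weaken with all three antibodies. Label any band that resists effective depletion as probably nonspecific.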